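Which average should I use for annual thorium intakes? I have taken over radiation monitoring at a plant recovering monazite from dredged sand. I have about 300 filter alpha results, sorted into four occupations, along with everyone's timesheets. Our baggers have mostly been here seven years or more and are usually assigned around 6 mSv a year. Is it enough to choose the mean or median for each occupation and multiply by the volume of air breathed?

Those results arise from whichever workers wore a pump, whatever dust entered the inlet, and whichever alpha particles escaped the deposit. A bagger's real intake can therefore be several times the assigned value.

Use arithmetic means, and review groups whose geometric standard deviation reaches 2.5. Validate the sampler for your measured particle size, correct self-absorption from filter weights, and use 1.7 m³/h for heavy work instead of 1.2.

More importantly, check the baggers by bioassay, because nobody has established that those corrections close the gap. Confirm that their expected excretion exceeds the detection limit and dietary background, then obtain repeated 24-hour urine ICP-MS results and calculate:

Intake in Bq/day = (worker's excretion − unexposed controls' excretion) ÷ predicted excretion for 1 Bq/day.

Take the prediction from current ICRP models for each person's exposure duration, with Type S absorption, nose breathing and your particle size. Test those assumptions, adding lung counts where feasible. Compare with air estimates covering the same years, and investigate and reassess any persistent mismatch. Overlooked respirator use cannot explain higher bioassay results, since masks reduce intake. For your low-dose occupations, corrected air sampling remains the best choice.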